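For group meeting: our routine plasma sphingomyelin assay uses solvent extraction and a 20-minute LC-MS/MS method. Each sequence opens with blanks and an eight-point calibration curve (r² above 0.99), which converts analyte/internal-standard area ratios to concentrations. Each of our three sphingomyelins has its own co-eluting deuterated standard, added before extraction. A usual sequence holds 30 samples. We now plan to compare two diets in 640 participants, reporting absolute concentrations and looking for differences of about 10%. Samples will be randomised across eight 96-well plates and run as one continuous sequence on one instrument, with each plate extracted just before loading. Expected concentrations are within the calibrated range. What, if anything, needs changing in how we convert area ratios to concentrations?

The main departure from routine use is duration. Thirty samples take ten hours, whereas 640 take almost nine days before any blanks or standards are counted. The last participants would therefore be quantified against a curve measured more than a week earlier.

Source fouling and changing ion suppression are the obvious concerns over that period. However, each analyte has its own co-eluting deuterated standard, so these effects should largely cancel in the ratio, as should differences in extraction recovery. The same reasoning covers a diet that changes plasma lipid content and hence suppression. Expected concentrations are within range, and extracting each plate just before loading limits the wait in the autosampler to a little over a day.

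That leaves the assumption that a given ratio means the same concentration on day nine as on day one. It holds only if samples and calibrators receive the same amount of internal standard and the relative response stays constant. Here the standard is dispensed on eight separate occasions. Evaporation, a remade working solution or a shift in dispensing would alter every ratio on a plate, and the standard cannot correct an error in its own amount. Adding 5% too much would make concentrations read about 5% low. Such a shift may not occur, but neither ten-hour runs nor an opening r² above 0.99 can exclude it.

Randomisation should spread these errors across both diets, so they would mostly add noise to the 10% comparison. It cannot restore the accuracy of the absolute concentrations, which are also to be reported. The remedy fits the existing layout, since 80 participants per plate leaves 16 wells free, and eight calibrators take under three hours to run.

I recommend converting each plate's ratios with its own eight-point curve, prepared alongside that plate with the same internal-standard solution. Include aliquots of one pooled plasma at the start, middle and end of every plate to check that the eight calibrations agree and hold throughout their runs.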